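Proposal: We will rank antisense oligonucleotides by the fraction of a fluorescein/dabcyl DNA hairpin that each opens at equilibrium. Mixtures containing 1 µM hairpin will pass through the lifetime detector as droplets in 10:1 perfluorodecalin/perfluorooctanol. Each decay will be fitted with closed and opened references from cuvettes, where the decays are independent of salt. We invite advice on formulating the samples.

Review: The standards and the unknowns will be measured in very different containers, one with little interface and one with a great deal. In such a transfer, an ingredient that has no effect on the standards may still govern how the unknowns respond to their surroundings. Its irrelevance in bulk is therefore no reason to leave it out.

Salt is such an ingredient here. With too little, this hairpin's decay is distorted in these droplets, probably by the oil boundary. The fit could absorb the distortion as more or less opening, so the fractions would be unreliable and close candidates might be misranked.

Higher salt removes the effect. I recommend specifying 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 for the hairpin, the oligonucleotides and any diluting stream, so that mixing cannot lower the salt. Before screening, compare closed hairpin and annealed product in both formats. Amplitude fractions should agree within about 0.03, hairpin lifetimes within 10–20% and the duplex lifetime within about 3%. If they don't, increase the salt in both until they do.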